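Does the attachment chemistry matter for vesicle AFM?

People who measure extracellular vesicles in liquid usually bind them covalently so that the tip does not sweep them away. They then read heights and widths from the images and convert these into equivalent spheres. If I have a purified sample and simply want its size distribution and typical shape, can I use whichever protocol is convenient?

Best answer: An AFM image shows only vesicles that attached, survived rinsing and settled under the surface's pull. The surface thus determines both which particles you see and how they look. Converting to spheres undoes flattening, but it cannot undo rupture or selective capture.

Choose mica with poly-L-lysine and glutaraldehyde first. The seemingly kinder option, EDC/NHS on gold with a part-methyl monolayer, tends to give sparser, lower particles whose calculated diameters may be only half as large.

Apply 0.01% poly-L-lysine to newly cleaved mica, follow with 0.2% glutaraldehyde, and finish with vesicles in amine-free buffer. Leave each for half an hour, wash with PBS each time, and scan without drying.

From height H and tip-corrected diameter D, compute (D²H)^(1/3) for around 100 particles. See whether H/D falls as size rises, and whether electron microscopy finds large vesicles that you lack. If so, test another surface. Any shape you report belongs to the attached state.

The evidence is modest and does not separate substrate, wettability and linker, so PEG-coated or fully carboxylated surfaces need their own check.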